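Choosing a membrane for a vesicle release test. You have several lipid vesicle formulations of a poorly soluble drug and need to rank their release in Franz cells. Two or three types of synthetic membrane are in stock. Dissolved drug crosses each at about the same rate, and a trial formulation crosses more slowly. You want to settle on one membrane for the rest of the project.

Run every formulation on every candidate membrane, above all the one richest in lipid. Vesicles may associate with a membrane and mimic sustained release, so membranes that agree for free drug can still reverse your ranking. A wide gap between solution and formulation is no qualification, since the membrane may be producing it.

1. Use matched pore sizes and about six replicates. Include a drug solution at the same concentration in the formulations' own solvent.

2. Presoak the membranes in receptor medium. Hydrophobic PTFE can work after an hour in 50% ethanol, but aqueous media may not wet it.

3. Sample for about eight hours. Cumulative release is Q = (CV + vS)/A, where C is the current concentration, V the receptor volume, v the sample volume, S the sum of earlier concentrations and A the area. Fit the linear portion against the square root of time. The slope gives the rate, and the squared horizontal intercept gives the lag.

4. Cut up each used membrane, sonicate it in ethanol for 15 minutes and assay the retained drug. This can reveal binding that rates miss.

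5. For each donor, calculate the ratio of rates between membranes, with a confidence interval. If the ratio shifts with composition beyond replicate scatter, or the ranking reverses, at least one membrane is affecting the comparison.

6. Reject a membrane that combines slower release, longer lag and greater retention. Prefer low retention and short lags across all formulations. No universal cutoffs have been established.

7. Assay the receptor for lipid, because vesicle passage or disruption could inflate the faster rates.

The evidence for this effect is narrow, so repeat the comparison when the drug or medium changes. The resulting release ranking need not predict skin permeation.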